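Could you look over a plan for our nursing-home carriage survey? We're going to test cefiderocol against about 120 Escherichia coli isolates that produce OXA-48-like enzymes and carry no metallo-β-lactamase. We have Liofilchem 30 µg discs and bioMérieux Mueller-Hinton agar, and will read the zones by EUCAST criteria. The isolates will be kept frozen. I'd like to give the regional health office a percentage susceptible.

Check what your small zones mean before counting them. In Enterobacterales that produce NDM or VIM, these discs and this agar often indicate resistance that commercial microdilution does not confirm, even below the area of technical uncertainty (ATU). Whether that extends to isolates like yours is not established, and retesting ATU zones alone would not reveal it.

1. Take 20–30 isolates with zones below the ATU, or all of them if you have fewer, along with those within it.
2. Measure their MICs by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, with E. coli ATCC 25922 as the control. Apply the current EUCAST breakpoint (susceptible at ≤2 mg/L).
3. If nearly all the below-ATU isolates are resistant, validate on more before trusting such zones.
4. If several are susceptible, confirm every resistant and ATU result. If you use a kit, send a few for reference MICs, and switch to reference microdilution unless they support it.

Give the health office the number that are clearly disc-susceptible or MIC-susceptible, divided by all isolates tested, and state your method.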